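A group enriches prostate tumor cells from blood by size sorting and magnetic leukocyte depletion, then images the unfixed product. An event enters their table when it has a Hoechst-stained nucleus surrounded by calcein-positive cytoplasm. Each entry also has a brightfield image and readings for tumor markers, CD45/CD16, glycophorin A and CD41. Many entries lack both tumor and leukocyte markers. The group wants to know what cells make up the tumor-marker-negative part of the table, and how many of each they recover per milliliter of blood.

The calculation follows from the filters an object passes on its way into the table.

First, size sorting keeps objects about as large as nucleated cells, which can include nuclei without any cytoplasm.

Second, depletion removes objects bearing leukocyte surface antigens. Some leukocytes escape, along with erythroblasts, megakaryocytes and bare nuclei.

Third, the imaging rule decides what is counted. When DNA alone qualifies an event, bare nuclei can be the largest background class. Lineage antibodies miss them, so they need a positive stain such as concanavalin A.

Here, however, entry requires calcein-positive cytoplasm around the nucleus. Retaining calcein takes an intact plasma membrane, so bare nuclei never enter this table. Ordinary lineage assignment is appropriate, and no lectin is needed.

1. Remove the tumor-marker-positive entries and call the remaining count N.
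2. Set each lineage threshold using controls prepared in the same way.
3. Count CD45/CD16-positive cells as leukocytes, L, and glycophorin A-positive cells as erythroblasts, E. Require each to be negative for the other lineages.
4. Count cells with continuous CD41 membrane staining, matching morphology and no other lineage marker as megakaryocytes, M. Disregard CD41 dots, which indicate attached platelets.
5. Because the classes do not overlap, calculate the unclassified remainder as U = N − L − E − M.
6. Divide each count by N for its share, and by the input blood volume V for its yield. Erythroblasts, for example, have a share of E/N and a yield of E/V per milliliter.

Label these results as the composition of the intact, tumor-marker-negative cells. If U is large, check staining and thresholds, then consider further lineage antibodies. Keep that remainder unclassified in the meantime, since it may include tumor cells that lack the chosen markers.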